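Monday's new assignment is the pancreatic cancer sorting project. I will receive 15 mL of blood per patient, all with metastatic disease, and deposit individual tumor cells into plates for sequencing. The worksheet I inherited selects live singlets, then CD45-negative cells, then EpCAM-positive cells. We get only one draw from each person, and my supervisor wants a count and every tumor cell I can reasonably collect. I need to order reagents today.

With one draw each, I cannot afford that CD45 gate. Real tumor cells can carry CD45, possibly borrowed from leukocyte vesicles, and I would be sending them to waste.

I need another way to recognize white cells, so I will order CD3, CD14, CD16, CD19, CD20 and CD56 on one fluorophore, with CD45 on another. I will stain the blood fresh and gate live, nucleated singlets, leaving room for leukocyte-sized cells. Healthy blood and fluorescence-minus-one controls will give me the EpCAM cutoff. Every lineage-negative, EpCAM-positive cell gets a well, with its CD45 status noted.

Could the cocktail cost me cells too? Yes, because pancreatic tumor cells in blood can carry CD16. I will give lineage-positive, EpCAM-positive events their own plate and withhold judgment until I have imaged them.

Evidence on purity is thin, so I will also image CD45-positive cells for doublets and look for copy-number changes in each group against the patient's leukocytes. Most cells may fail sequencing, so I need spares.

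I will report each group, its healthy-blood background, and the total: (all lineage-negative candidates + verified lineage-positive cells) / 15 mL.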